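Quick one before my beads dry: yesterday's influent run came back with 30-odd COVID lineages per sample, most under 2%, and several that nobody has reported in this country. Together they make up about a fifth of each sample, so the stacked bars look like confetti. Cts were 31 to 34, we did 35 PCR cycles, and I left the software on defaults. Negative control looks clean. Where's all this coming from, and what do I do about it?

It's most likely noise from low input. At Ct 31 to 34 you're amplifying few genomes, so RT and PCR errors reach noticeable frequencies, and the software fits them with rare lineages, especially where coverage drops out. A clean negative won't catch that.

Finish your beads, since the first fix is reanalysis. Collapse sublineages into their parents, then put anything still under 5% into "other". Check that primers were trimmed, and if it's Freyja, try --depthcutoff 10 to group lineages your coverage can't distinguish.

Only believe an unusual lineage if several of its specific mutations, on different amplicons, recur in an independent RT-PCR. Next run, concentrate more influent and amplify in duplicate, keeping 35 cycles. If it's still confetti, report only broad groups for those samples.

If strong samples do it too, the software may be inventing relatives to explain real mutations missing from a lineage's single barcode. For finer detail then, try WEPP, which fits individual genomes before summing by lineage.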